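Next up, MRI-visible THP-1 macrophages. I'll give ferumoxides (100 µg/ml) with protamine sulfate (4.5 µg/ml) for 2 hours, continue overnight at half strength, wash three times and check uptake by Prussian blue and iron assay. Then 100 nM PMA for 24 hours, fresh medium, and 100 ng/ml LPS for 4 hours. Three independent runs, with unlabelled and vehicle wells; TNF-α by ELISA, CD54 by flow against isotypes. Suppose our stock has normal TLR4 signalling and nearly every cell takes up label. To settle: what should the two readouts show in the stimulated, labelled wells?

The main question is whether the ingested iron changes the response to LPS. Free iron can influence oxidative stress and NF-κB signalling, so priming or suppression is conceivable. Ferumoxides, however, enters as dextran-coated iron oxide held in endosomes and lysosomes. It dissolves over days to weeks, and ferritin captures much of what is released. About two days after labelling, most should still be particulate. A modest change in response size is possible, but overturning the result would require nearly disabling a pathway driven by a strong dose of 100 ng/ml LPS. Protamine can bind LPS, but three washes and the later medium change should leave too little to matter.

A second consideration is that PMA itself raises CD54 and can induce some TNF-α, and the schedule includes no rest period. The fresh medium removes previously secreted TNF-α, so new secretion after LPS should stand well above background. Surface CD54 carries over, and four hours is early in its further rise. Most cells may therefore already be positive against the isotype, making median fluorescence intensity more informative than percentage positive. Labelled cells should be compared with their own isotype and vehicle wells, with gates allowing for the higher side scatter caused by the particles.

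The stimulated, labelled wells should show a large increase in TNF-α over vehicle, roughly into the hundreds to thousands of pg/ml depending on cell density. CD54 should be strongly positive, with a smaller relative increase in intensity above its PMA-raised baseline. Both readouts should be similar to those in stimulated, unlabelled wells, while labelled vehicle wells should remain close to unlabelled vehicle wells. The expected finding is that labelling leaves these LPS responses essentially intact.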